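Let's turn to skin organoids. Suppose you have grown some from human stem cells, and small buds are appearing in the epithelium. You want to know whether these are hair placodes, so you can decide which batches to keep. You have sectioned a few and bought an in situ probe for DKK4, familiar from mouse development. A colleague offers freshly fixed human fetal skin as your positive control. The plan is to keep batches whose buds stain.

What will that positive control show? Most likely, nothing. Uncultured human fetal placodes express other WNT targets, yet DKK4 sits below detection in sections, even when RT-PCR picks up traces in whole skin. You could end up throwing away a good probe and good organoids.

So identify the buds with EDAR, FGF20 or SHH, and run those markers on the fetal reference too. Then make a proper DKK4 control. Place fresh human fetal skin on filters at 37°C in DMEM with 5% fetal bovine serum. Give it 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours, and give a second piece vehicle. Expect clear staining in the first and weak staining in the second. If the stimulated piece is blank, troubleshoot your probe and stimulation.

Notice that culture alone turns this gene on a little. Signal in an organoid might therefore reflect its medium. The fetal evidence is limited and doesn't cover organoids, so test yours beside these controls, and let the independent placode markers decide which batches stay.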